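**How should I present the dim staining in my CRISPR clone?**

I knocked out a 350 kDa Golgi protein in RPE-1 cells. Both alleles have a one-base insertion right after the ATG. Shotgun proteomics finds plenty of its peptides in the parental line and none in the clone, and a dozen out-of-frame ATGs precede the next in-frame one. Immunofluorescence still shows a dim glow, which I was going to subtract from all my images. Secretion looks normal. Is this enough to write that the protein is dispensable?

Stain your clone beside the parental line and an independent null that lacks the transcript before you subtract anything. Signal present in your clone but absent from that null indicates residual protein.

Transcripts with a frameshift at the start can escape nonsense-mediated decay and yield up to roughly a tenth of normal protein, probably from a downstream in-frame ATG. This can happen despite many out-of-frame ATGs. Peptide identifications are also not proportional to abundance, so finding none does not establish absence. Subtracting real signal would exaggerate your knockout and underestimate protein in every sample.

Here is the order I would work in.

1. Measure the clone's mRNA by qRT-PCR. Normal or raised levels keep translation plausible. Ribosome association adds support, although it cannot tell you the frame.
2. Work out which epitopes and domains a product of the next in-frame ATG would retain. Each skipped codon costs about 0.11 kDa, so skipping 150 would remove about 17 kDa, which is easy to miss on a blot at 350 kDa.
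3. Try several antibodies, and see whether the glow sits at the Golgi.
4. Make the null, preferably by deleting the whole gene. Confirm that the transcript is gone, and check the locus for rearrangements.
5. Stain all three lines together. Take unsaturated images for measurement, plus overexposed views of the cells that are normally brightest.
6. Calculate (M − N)/(W − N) from the mean intensities of mutant, null and wild type. If mutant and null are indistinguishable across replicates, you can call the glow background.

Until then, subtract only independently measured background, such as a no-primary control, and report strongly reduced expression with possible residual protein. Normal secretion does not prove dispensability, because a little protein might suffice. The one-tenth ceiling comes from a single large protein, so yours could leak more or not at all.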